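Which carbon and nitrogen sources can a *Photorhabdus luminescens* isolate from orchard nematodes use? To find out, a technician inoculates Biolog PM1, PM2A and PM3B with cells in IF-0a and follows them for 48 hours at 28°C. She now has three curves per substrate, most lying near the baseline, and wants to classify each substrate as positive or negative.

Color comes from respiration, and a strong signal generally requires usable carbon, usable nitrogen and a tolerable fluid. A blank well therefore tests one requirement only if the other two are met.

IF-0a reportedly inhibits *Photorhabdus*, so repeat the assay in ammonium-free M9 salts. Carbon wells still need nitrogen, and tested strains could not use inorganic forms, so add 0.05% Casamino Acids. Nitrogen wells need only carbon, so add 20 mM mannose instead.

Because evidence is sparse, check by varying only the fluid while supplying both supplements. Less color then implicates IF-0a.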